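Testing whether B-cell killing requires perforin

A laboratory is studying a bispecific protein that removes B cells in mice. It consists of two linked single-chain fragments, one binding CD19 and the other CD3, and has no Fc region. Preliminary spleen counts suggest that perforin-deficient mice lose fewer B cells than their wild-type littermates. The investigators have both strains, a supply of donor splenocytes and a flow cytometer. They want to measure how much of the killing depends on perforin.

Before choosing groups, ask what the agent must bind in order to work. Some agents, such as protein A, deplete cells through complexes with the recipient's circulating IgG. A lifelong immune defect can alter the amount or subclass mixture of that IgG, weakening the response even when the deleted protein is dispensable. Such experiments require both genotypes to receive a common batch of IgG before challenge.

This bispecific protein joins a T cell directly to a B cell. Host antibody forms no part of the bridge, so both strains receive the same active agent. The ordinary knockout comparison is appropriate, and IgG-supplemented groups would use animals needlessly.

1. Randomise age- and sex-matched littermates of each genotype to agent or vehicle, giving four groups.
2. Prepare one pool of labelled donor cells containing B cells and a distinguishable CD19-negative reference population. Remove donor T cells and natural killer cells, which could otherwise supply perforin.
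3. Transfer equal numbers into every recipient, then give agent or vehicle after a fixed interval.
4. Harvest all groups at the same time, chosen from a pilot time course to fall after depletion has levelled off. Earlier counts may measure the speed of killing rather than its extent.
5. Count the recovered targets, using the reference cells to check that transfer was consistent.
6. For each treated mouse, calculate depletion as 1 − (target recovery / mean target recovery in vehicle mice of that genotype).
7. Report the difference between genotypes with a confidence interval.

Clearly reduced depletion in the knockout supports a contribution from perforin at this dose. Any depletion that remains indicates that other routes can also remove the cells. If the interval is wide and includes zero, the experiment has left the question open.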